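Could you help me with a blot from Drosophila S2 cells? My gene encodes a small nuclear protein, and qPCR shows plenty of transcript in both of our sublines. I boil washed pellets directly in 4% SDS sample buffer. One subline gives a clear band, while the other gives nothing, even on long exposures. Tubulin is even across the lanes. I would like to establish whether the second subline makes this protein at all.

Start by lysing both sublines with added salt. Even 4% SDS can recover a protein incompletely, so a low expresser can look blank. Tubulin shows comparable loading but cannot tell you how well your target was extracted.

Make 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol in two versions, one containing 300 mM NaCl. Wash growing cells twice in cold PBS and divide each subline into two equal pellets. Lyse one in each buffer at about 50 µL per million cells, then sonicate and heat them identically. Run equal cell equivalents together, and measure whole, unsaturated bands relative to tubulin.

If salt reproducibly brings up the band, adopt it for both sublines and confirm the band by RNAi. A specific band in the second subline means that it makes some protein. If nothing changes, keep your buffer and report the protein as undetectable under these conditions.

The evidence for salt is qualitative and comes from one mammalian protein, so let your paired lanes decide whether it helps in fly cells.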